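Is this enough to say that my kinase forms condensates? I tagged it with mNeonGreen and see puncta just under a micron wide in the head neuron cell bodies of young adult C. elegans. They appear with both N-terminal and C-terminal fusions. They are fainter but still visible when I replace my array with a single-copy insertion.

Not yet, because all your constructs share mNeonGreen. Despite being monomeric in vitro, it can form largely immobile foci by itself in these cell bodies, prominently from arrays and more weakly at single copy. Both your checks could therefore preserve an artefact. Image mNeonGreen alone with matching promoter, expression, neurons and age. Also rebuild the single-copy fusion with monomeric EYFP (A206K), which stays diffuse by itself. Trust puncta that survive this swap, are absent with the tag alone, and match antibody staining. Evidence on fusions is lacking, so yours could still be real.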